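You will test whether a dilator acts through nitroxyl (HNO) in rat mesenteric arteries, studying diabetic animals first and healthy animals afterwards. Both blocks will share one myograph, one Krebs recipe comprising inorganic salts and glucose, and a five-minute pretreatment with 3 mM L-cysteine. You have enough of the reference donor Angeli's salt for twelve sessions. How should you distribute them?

A shared protocol invites validating once, at the start. But a control demonstrates sensitivity only in the material tested, and a method can work in one group while failing silently in the next.

That can happen in this buffer, which lacks a chelator. Cysteine can clearly inhibit Angeli's salt in diabetic mesenteric arteries yet leave it unaffected in healthy ones. Spending the control early would make a later false negative look like evidence that HNO matters only in diabetes.

Allocate six sessions to each group, running Angeli's salt and the dilator in parallel, with and without cysteine. From the first session, include about 26 µM EDTA, because EDTA recovers the inhibition in healthy vessels. Interpret a null result in either block only if cysteine moves that block's own Angeli's salt curve rightward or lowers its maximum.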